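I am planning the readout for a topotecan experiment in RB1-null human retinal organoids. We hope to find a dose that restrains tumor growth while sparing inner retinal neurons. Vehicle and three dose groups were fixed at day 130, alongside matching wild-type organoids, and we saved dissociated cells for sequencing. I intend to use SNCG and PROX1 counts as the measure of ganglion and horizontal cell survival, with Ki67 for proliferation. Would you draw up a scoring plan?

Add a cone-lineage marker to every section you count, and accept a cell as a candidate neuron only when it lacks that marker. Proliferating cone precursors in RB1-null organoids also stain for SNCG and PROX1. They can inflate your vehicle counts, so a dose that kills only tumor could appear to kill neurons. A second neuronal marker may be expressed by the same cells, and a tumor map on another section cannot classify them individually.

1. Test RXRγ as the cone marker on wild-type sections. It labels some normal ganglion cells, so if it removes these, try CRX or OTX2. Confirm that your choice labels tumor in both treated and vehicle organoids.

2. Stain DAPI, Ki67 and that marker together with SNCG in one panel and PROX1 in another. RBPMS and LHX1 are alternatives that need the same testing.

3. Follow each cell through a z-stack, matching cytoplasm to its own nucleus. Tally cone-negative candidates and double-positive, cone-like cells separately, scoring Ki67 in both.

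4. For each antibody, genotype and dose, divide double positives by all lineage-positive cells. Favor antibodies for which this contamination is low. Divide Ki67-positive candidates by all candidates for the cycling fraction.

5. Judge survival from candidates per organoid, since shrinking the tumor raises neuronal percentages without saving any neurons.

6. Note position. Ganglion cells lie mostly basally, so apical SNCG cells deserve another look.

7. Examine cycling candidates with a further panel containing VSX2, because dividing progenitors can express PROX1.

8. Sequence the saved cells, remove doublets and annotate clusters from many genes. If staining disagrees, look for SNCG and PROX1 in the proliferating cone cluster.

This scheme has not been benchmarked, so pilot it on wild-type, vehicle and top-dose sections before using it to choose a dose.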